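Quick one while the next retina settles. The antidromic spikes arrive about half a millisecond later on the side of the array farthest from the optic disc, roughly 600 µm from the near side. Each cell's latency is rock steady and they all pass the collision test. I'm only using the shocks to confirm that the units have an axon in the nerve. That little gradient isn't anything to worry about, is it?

No, that's just what you'd expect. Spikes take longer to reach cells farther from the disc, and 600 µm in half a millisecond works out to about 1.2 m/s, a normal speed for unmyelinated axons within the retina. With steady latencies and positive collision tests, you've confirmed that these units have axons in the nerve, so carry on.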